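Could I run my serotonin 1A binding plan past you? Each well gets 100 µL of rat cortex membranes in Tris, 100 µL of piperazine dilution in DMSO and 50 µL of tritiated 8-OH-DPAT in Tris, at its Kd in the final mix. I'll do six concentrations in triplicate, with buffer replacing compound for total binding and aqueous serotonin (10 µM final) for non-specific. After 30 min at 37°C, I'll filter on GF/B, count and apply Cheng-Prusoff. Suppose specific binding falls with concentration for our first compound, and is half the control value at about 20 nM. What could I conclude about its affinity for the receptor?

With radioligand at its Kd, Cheng-Prusoff halves the IC50, so 20 nM would give a Ki of 10 nM. That requires the compound to be the only difference between test and control wells. Here, however, 100 µL of each 250 µL test well is DMSO, making 40%, while the total and non-specific wells contain none.

Around 1% DMSO is usually tolerable. At 40%, it alters membrane structure, protein conformation and ligand solvation, and is likely to reduce binding substantially. The agonist 8-OH-DPAT is especially exposed because its high-affinity binding depends on intact receptor coupling to G protein. None of this cancels against buffer controls. If solvent alone removed 40% of specific binding, for example, reaching half of control would require the compound to displace only a sixth of the remainder. The aqueous Kd used in the correction would no longer apply either.

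DMSO may also change how much radioligand sticks to membranes and filters, making the aqueous non-specific subtraction wrong. That is probably the smaller error, but it grows as specific binding shrinks.

Because DMSO is constant across the dilution series, the concentration-dependent fall suggests that the compound does inhibit binding. However, 20 nM is not a valid IC50, and a Ki of 10 nM cannot be claimed. The assay should be repeated with compound diluted in Tris to a final DMSO concentration of 1% or less, matched in the total, non-specific and Kd determinations. Simply adding 40% DMSO to the controls would still measure a perturbed receptor.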